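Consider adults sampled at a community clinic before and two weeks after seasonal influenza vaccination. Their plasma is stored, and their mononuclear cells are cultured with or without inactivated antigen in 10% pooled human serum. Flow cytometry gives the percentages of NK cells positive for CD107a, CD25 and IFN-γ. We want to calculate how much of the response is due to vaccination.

An NK response depends on both the cells and the antibodies surrounding them. Write R(c, s) for the percentage positive with antigen minus its control, using cells c and serum s.

The obvious estimate is R(post, pool) − R(pre, pool). Both terms contain the same influenza IgG, which already drives CD107a and CD25, so their differences are small. CD25 additionally relies on type I interferon, with no detectable requirement for IL-2. We therefore need IFN-γ, which is IL-2-dependent and survives IgG removal.

Treating part of the pool with protein G gives two quantities:

IgG contribution = R(c, intact) − R(c, depleted).

Cellular change = R(post, s) − R(pre, s), using IFN-γ in each medium.

Calculate these by cytomegalovirus status, because seropositive donors' small gains dilute the average.

Neither quantity captures newly induced antibody. For that, fix the cells and measure CD107a:

Antibody effect = R(pre, post-vaccination plasma) − R(pre, pre-vaccination plasma).

Evaluate each vaccine type separately, since increases can follow intramuscular but not intranasal dosing. Experience varies among laboratories and includes negative values, so determine the sign with your own paired samples.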